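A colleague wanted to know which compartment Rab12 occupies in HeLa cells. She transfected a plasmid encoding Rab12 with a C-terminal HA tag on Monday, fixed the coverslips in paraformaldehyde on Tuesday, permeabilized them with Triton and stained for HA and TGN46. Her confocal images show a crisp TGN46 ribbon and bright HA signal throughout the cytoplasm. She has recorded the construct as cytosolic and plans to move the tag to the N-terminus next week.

The staining was competent, but the conclusion is premature. Overexpressed Rab12 has a soluble pool that can hide its Golgi pool whichever end carries the tag. Paraformaldehyde crosslinked that soluble protein in place, so the Triton came too late to remove it. An N-terminal tag is the safer design, since Rabs are prenylated at the C-terminus, but recloning will leave the haze. She should first open the unfixed cells with cold digitonin and wash out their cytosol. Dilute digitonin perforates the cholesterol-rich plasma membrane while largely sparing internal membranes.

She needs chilled buffer containing 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, plus a 5× version. A day after transfection, she should gently wash live cells twice in 1× buffer and add 40 µg/mL digitonin in that buffer for 5 minutes on ice. Next come one 1× wash, 5 minutes in 5× buffer and another 1× wash. Only then should she fix in 4% paraformaldehyde for 15 minutes. After a PBS wash and a 30-minute block in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, she can stain as before.

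The support for this is qualitative and other labs report mixed results, so she should check it with unextracted, untransfected and soluble GFP coverslips. Cytoplasmic GFP should disappear, the ribbon should keep its shape, and only transfected cells should show HA. Lingering GFP calls for more digitonin or time, while detached cells or distorted organelles call for less. If HA vanishes, she should try 1× buffer in place of 5×.

Overlap with TGN46 would let her report an extraction-resistant Golgi pool. It would not establish normal prenylation, exclude other locations or give the fraction bound in living cells.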